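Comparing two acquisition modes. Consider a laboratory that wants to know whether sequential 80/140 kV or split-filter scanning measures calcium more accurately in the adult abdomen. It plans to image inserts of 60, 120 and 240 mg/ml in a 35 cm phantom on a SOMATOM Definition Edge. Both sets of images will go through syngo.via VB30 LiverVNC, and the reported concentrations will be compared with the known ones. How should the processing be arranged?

Both modes must be processed with the iodine beam-hardening correction switched off. Otherwise the comparison largely measures the software's error. The correction expects a head-sized ratio and adjusts it by an amount appropriate to iodine, which overshoots for calcium. Sequential images keep residual calcium and read about a fifth low, while split-filter values can be pinned at either end of the HU scale.

Each mode also needs its own calibration. In a separate scan, image calcium standards in the 35 cm phantom and fit:

low-energy HU = ratio × high-energy HU + intercept

Expect a ratio near 1.57 for sequential scans and 1.14 for split-filter scans. The 20 cm values are 1.52 and 1.19, so size moves the two in opposite directions. Using the wrong size produces errors at high concentrations of roughly 60 HU and 200 HU, respectively.

This procedure is established for such phantoms on this equipment from 50 to 300 mg/ml, although it may perform less well in patients. Enter each mode's own 35 cm ratio, decompose with the correction off, and only then compare their accuracy.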